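Can a result be repeatable and still leave something out? When gene copies are counted by PCR with one primer pair, a variant under a primer can stop one copy from amplifying. Every replicate then agrees on a number that is one too low.

Similarly, assemblies built first from short reads can lack entire gene clusters in bacteria with extreme GC content, despite plentiful data. Biased libraries or collapsed repeats may be responsible. Each method is blind to part of its input and gives no warning.

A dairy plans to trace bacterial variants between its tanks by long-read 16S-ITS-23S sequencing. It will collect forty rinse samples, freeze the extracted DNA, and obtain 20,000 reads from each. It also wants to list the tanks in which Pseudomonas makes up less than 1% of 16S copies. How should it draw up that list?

The list requires a claim of scarcity from a mixture that has been copied and sorted. Whenever recovery depends on sequence, a plentiful member can look scarce on every repeat.

| Case | Recovery step | False reading |
|---|---|---|
| Copy counting | One primer pair | Too few copies |
| Assembly | Short-read graph | Cluster absent |
| Tanks | Long amplicon workflow | Pseudomonas absent |

Using the long reads could therefore pass a heavily colonised tank. Unlike the primer variant, this failure has no established cause, so changing one step is no assured cure.

Long-read 16S-ITS-23S profiles can show zero reads for a genus at roughly 10% or more. High depth and detection in neighbouring tanks set no ceiling. Findings vary between laboratories, so test your workflow with a mock community containing dairy strains, remembering that success validates only those strains. Build the list from Pseudomonas qPCR and total bacterial qPCR on the frozen DNA, with known positives and extraction blanks. Confirm that the validated detection limit lies below 1% of 16S copies.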